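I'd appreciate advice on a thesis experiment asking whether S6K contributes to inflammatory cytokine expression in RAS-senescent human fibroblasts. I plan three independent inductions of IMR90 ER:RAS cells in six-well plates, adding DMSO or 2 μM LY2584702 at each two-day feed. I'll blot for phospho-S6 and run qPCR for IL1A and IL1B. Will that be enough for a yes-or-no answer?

Losing phospho-S6 does not predict losing cytokines in these cells. LY2584702 suppresses the phosphorylation yet only nudges IL1A and IL1B down, so three replicates could give you a false no. Knocking down both S6 kinases lowers them further.

Start with a pilot adding scrambled siRNA, S6K1/2 siRNA and 25 nM Torin1, a positive control that isn't S6K-specific. Match schedules and take all three readouts together. Once dosing and controls work, base your thesis answer on the double knockdown, and size any inhibitor comparison from its own pilot effect.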